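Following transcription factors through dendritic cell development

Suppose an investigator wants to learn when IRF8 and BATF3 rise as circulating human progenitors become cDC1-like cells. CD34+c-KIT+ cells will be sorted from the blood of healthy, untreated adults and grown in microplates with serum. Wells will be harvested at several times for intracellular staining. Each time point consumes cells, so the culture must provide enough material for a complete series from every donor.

Building up stock in cytokines alone will not supply the series, because non-mobilized adult progenitors fail to expand in that step. Immediate coculture with suitable cytokines yields more. Using human marrow mesenchymal stromal cells (MSCs) instead of parental OP9 raises live recovery roughly tenfold and enriches for cDC1-like cells.

Each round-bottom 96-well culture receives 3,000 feeders, a 3:1 blend of MSCs irradiated at 16 Gy and OP9-hDLL1 at 30 Gy, in IMDM containing 10% fetal calf serum and 50 μM β-mercaptoethanol. A day later, 1,000 progenitors are added with FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 ng/mL each), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL). Half the supplemented medium is exchanged every six to seven days, with final sampling at two to three weeks. The product is mixed, so staining should include XCR1 and CLEC9A.

Because laboratories obtain differing yields, first compare MSC and OP9 mixtures on two or three shared donors, using identical cytokines. Build the time course on MSCs if their day 14 cDC1-like yield per progenitor is clearly higher.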